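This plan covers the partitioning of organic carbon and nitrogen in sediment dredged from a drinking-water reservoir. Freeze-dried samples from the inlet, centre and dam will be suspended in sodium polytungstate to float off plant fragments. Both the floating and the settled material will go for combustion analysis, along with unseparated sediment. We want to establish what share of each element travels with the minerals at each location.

The settled material will receive no water rinses. In soils, removing a sodium-based liquid by repeated washing also releases organic matter, with three washes taking something like a tenth of all the carbon. The size of this loss in reservoir sediment is uncertain, so we will check it by washing spare portions and comparing them with unwashed replicates.

Because residue will stay in the samples, we will buy low-nitrogen polytungstate and verify that its C and N are negligible. Ordinary grades can inflate nitrogen substantially.

After removing the supernatant, we will dry each pellet and its transfer water at about 50 °C until the weight is steady. The entire salted solid will be weighed and milled. Where carbonate occurs, weighed subsamples will be acid-fumigated in a hood for organic C.

For either element, the mineral-bound amount per kilogram of sediment equals the measured concentration × pellet mass including salt / initial dry sediment mass. We will report summed fractions as a percentage of the unseparated value and investigate nitrogen totals above 100% as possible contamination.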